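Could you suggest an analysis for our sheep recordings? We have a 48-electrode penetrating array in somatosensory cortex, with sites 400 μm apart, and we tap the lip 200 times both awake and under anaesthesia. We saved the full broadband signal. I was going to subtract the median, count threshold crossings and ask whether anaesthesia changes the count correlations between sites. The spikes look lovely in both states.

Plan on whitening the voltages across channels before you detect spikes. The median leaves behind background shared by subsets of electrodes, which can carry them over threshold together even when the spikes look lovely. Those events inflate correlations, and if the background changes under anaesthesia, they could mimic your effect.

Do the following for each state.

1. For every pair, find the fraction of ordinary crossings coinciding within ±0.5 ms. Chance is about the other channel's rate times 1 ms, or 1.5% at 15 spikes/s. Widespread excess suggests shared background. If you are already at chance, whitening may add little.
2. Run a third-order, 300 Hz Butterworth high-pass filter forward and backward. Discard dead channels and subtract the across-channel median to obtain X.
3. Decompose the channel covariance as C = EΛEᵀ and form W = E(Λ + εI)^(−1/2)Eᵀ. Make ε just large enough to stabilize near-zero eigenvalues. This form, called ZCA, keeps each output tied to its electrode.
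4. Mark events exceeding 3σ in WX, and estimate C again from X with them left out. This matters because you want to decorrelate the background without spikes shaping the transform. Recompute W and apply it to all of X.
5. Detect negative crossings at 6σ of the whitened background, align them to their minima, and inspect the waveforms before settling on that threshold. Discard deflections beyond 20σ, and keep the deeper of any two minima within 0.2 ms.
6. Plot coincidences and correlations against distance, before and after whitening. The excess should mostly vanish while most channels keep their rates and shapes. Match rates wherever they fall, including between states, since fewer spikes also lower correlations.

The method has only qualitative support from macaques, so rely on that last check. It could also distort real submillisecond synchrony, which sharp taps may evoke. Multiunit pooling and drifting anaesthetic depth can still raise the correlations that remain.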